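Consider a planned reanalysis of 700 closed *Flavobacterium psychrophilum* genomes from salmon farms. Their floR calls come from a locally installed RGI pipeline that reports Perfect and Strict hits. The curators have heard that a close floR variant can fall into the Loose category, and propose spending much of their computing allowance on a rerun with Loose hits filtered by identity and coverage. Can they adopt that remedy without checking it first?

They should check one carrier first, as follows from how calls arise.

RGI aligns a predicted protein to a reference and obtains a bitscore, S. An inexact match is Strict when S reaches the gene's cutoff, C, and Loose otherwise. For floR, C = 750. In online RGI of 2023–2024, this species' full-length, 99%-identical variant has S/C ≈ 0.99. It is therefore Loose, and missing from Perfect and Strict output unless nudged.

The label discards the size of the shortfall, while identity and coverage reveal how close a match is. Other Loose hits in these genomes are below 70% identity, which suggests trial limits of at least 80% identity and 80–120% length, with alignment over most of the reference.

However, visibility depends on the release and nudging, so the local pipeline may already report the variant. Run a public carrier through that pipeline, through `rgi main --include_loose`, and through ResFinder with imperfect matches retained. If the pipeline finds it, keep the existing calls for this variant. If only the others do, fund the rerun and cross-check it with ResFinder.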